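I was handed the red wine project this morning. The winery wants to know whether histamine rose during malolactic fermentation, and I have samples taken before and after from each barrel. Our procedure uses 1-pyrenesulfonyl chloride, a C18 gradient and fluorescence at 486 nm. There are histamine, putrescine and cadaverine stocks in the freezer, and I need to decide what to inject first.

A rushed result could misstate the rise by following only part of the histamine. Fully labelled, it can give three excimer-emitting peaks, minutes apart, with identical doubly labelled masses. My linear amines should give one apiece.

That pattern is thinly documented, so I'll start with histamine alone at several concentrations, marking every growing excimer peak absent from the reagent blank. I'll total those areas for each standard and wine, since their proportions might shift. The last may sit just behind cadaverine and inflate it, so I need a resolution of at least 1.5 there.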